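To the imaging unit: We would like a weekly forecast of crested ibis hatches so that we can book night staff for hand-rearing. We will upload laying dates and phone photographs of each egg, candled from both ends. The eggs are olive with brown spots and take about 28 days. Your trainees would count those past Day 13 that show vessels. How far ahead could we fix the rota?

The forecast would inherit a rule under which only the cases with a visible fine structure get counted. Where the surface is patterned and the picture imperfect, such a count tends to fall short, because obscured cases look the same as empty ones.

With your eggs, spots and phone images probably hide some vessels, and those vessels fade normally from Day 21. We would be dropping live eggs from the list just as they approached hatching, leaving you with more chicks than staff to feed them.

We propose counting by the outline of the air cell. In the blunt-end view, a clean, smooth outline suggests a living embryo, while a smeared one suggests a dead or infertile egg. No egg would be removed for lacking vessels, and we would ask you to retake unreadable pictures. In ibis the outline sharpens over Days 7–12, so a provisional rota about two weeks ahead is reasonable, with weekly updates for later losses.

Support for this cue comes from a single facility, and trainees can miss many dead embryos. Please send images of known status so that we can make age-matched references, test each trainee blind on the remainder, and confirm when the outline becomes dependable in your eggs. Book cover for every egg with a sharp outline, and keep it for the doubtful ones until your senior keeper has candled them.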